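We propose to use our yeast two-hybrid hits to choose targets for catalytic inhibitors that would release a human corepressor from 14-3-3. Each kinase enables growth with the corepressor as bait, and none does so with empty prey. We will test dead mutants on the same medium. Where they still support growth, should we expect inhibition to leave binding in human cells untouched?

Most reviewers would ask about autoactivation, but your empty-prey controls answer that. My concern is that you remove one function and then read a signal that another could supply, which tends to undervalue the function removed. In brain slices, disabling release from dopamine neurons looks less effective than it is, because norepinephrine axons stimulate the same receptors.

Your spared input would probably be bridging, since 14-3-3 binds many kinases. A kinase could connect the partners well enough for yeast growth and still promote binding by phosphorylation in human cells, so you might abandon a useful target.

Please make no prediction from dead-mutant growth, and list these hits as undetermined. Compare active kinase, dead kinase and empty vector in human cells at matched expression, measuring phosphorylation per unit of corepressor and its pull-down by 14-3-3 relative to input. Retain as candidates all kinases whose active form raises both above the two controls.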